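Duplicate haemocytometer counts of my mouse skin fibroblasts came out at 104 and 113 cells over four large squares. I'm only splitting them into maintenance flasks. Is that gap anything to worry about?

No, that's good agreement. Random sampling alone gives a count of around 100 cells a standard deviation of about 10, so a gap of nine is well within what you'd expect. Average them and carry on.

1. Your mean is 108.5 cells over four squares, or about 27 per large square.
2. On a standard chamber, multiplying by 10,000 gives about 270,000 cells per ml if you counted the suspension undiluted. If you mixed it 1:1 with trypan blue, the original suspension is about 540,000 per ml.
3. For maintenance, 5,000 to 10,000 cells per square centimetre is a reasonable density, or 125,000 to 250,000 per T25. That's roughly 0.5 to 0.9 ml at the lower concentration, or half that at the higher one. Triple the amounts for a T75.

For routine passaging, simply splitting 1:3 or 1:4 at 80 to 90% confluence is fine too, with counts mainly useful if you're tracking population doublings.

In future, a recount is worthwhile if duplicates of this size differ by more than about 30 cells, or if you see clumps or an unevenly filled chamber. Fibroblasts settle quickly, so pipette the suspension up and down again just before dispensing it into the flasks.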